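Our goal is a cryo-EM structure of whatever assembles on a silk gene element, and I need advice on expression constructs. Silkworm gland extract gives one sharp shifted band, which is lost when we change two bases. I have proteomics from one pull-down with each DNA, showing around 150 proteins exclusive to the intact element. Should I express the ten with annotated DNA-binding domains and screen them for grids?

The usual route is to subtract the mutant list and pick familiar domains, but that can discard the very subunits you need. They may adhere to mutant beads, rank below abundant contaminants, or have no recognizable binding domain.

Establish the composition first through a crossed purification. Prefractionate extract from your most active gland stage, adjust it to gel-shift conditions with titrated poly(dI-dC), and halve it. Give one half an hour on mutant beads in the cold and the other an hour on equally loaded wild-type beads. Then incubate each supernatant with fresh beads of the other kind. Both halves shed sticky proteins in the first step, while the half headed for mutant beads also sheds your complex.

Experience with this is slim, so make sure activity persists after the first mutant beads and is largely gone after the first wild-type beads. Wash the second set identically, elute with salt steps, and compare the active wild-type fraction with its counterpart by spectral counts and distinct peptides.

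Translate the leaders individually and together. Build constructs for the set that matches the native band and competition pattern, confirming membership by antibody supershift.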